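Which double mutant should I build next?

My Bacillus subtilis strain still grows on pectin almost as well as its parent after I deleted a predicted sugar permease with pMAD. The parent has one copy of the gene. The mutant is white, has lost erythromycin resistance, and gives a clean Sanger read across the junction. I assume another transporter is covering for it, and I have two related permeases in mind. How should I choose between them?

**Best answer**

Before choosing, find out whether the first permease is really gone. A pMAD clone can pick up a copy of its target elsewhere in the chromosome, even if the parent had just one. It would still be white and sensitive, with a perfect junction. If that copy is expressed, it could look exactly like redundancy. Evidence for such copies is slim and gives no frequency, but checking takes an afternoon.

Design two primers entirely within the stretch you removed. Keep clear of the arms, any remaining codons and anything shared with those related permeases. Run them on mutant DNA, parental DNA and water. Also amplify an unrelated gene from the same mutant preparation, since bad DNA gives a blank too.

If the mutant gives the internal band, suspect a displaced copy, a mixed culture or contamination. Restreak, extract again, and replace the clone if the band persists.

If only the parent gives it and the unrelated gene amplifies, confirm backbone loss and check the locus from outside the arms. Redundancy is then worth testing. Start with the closer relative, and verify both deletions in the double mutant.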